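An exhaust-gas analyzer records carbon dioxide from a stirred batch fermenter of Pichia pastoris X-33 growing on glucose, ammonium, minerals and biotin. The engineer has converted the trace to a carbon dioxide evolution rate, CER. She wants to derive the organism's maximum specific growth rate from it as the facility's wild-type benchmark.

Growing cells release carbon dioxide in proportion to new biomass, so CER ∝ µX₀exp(µt), and ln(CER) rises with slope µ. That slope reflects whatever restricts growth. Here it may be histidine synthesis, because the nominally wild-type X-33 has faulty His4 (C557G). To reach the maximum, therefore, supply histidine in both inoculum culture and fermenter, allowing about 15 mg per gram of expected dry cells, and verify that doubling it does not steepen the slope. Over 70 other GS115-derived mutations persist regardless, so the wild-type benchmark should come from Y-11430 (CBS7435).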